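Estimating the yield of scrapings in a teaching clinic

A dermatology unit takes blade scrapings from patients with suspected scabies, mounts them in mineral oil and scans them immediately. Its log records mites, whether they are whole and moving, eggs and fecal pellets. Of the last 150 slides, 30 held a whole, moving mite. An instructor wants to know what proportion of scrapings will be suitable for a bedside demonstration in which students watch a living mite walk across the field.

The demonstration requires a mite that can walk, and this settles what counts as a successful slide. The log already records exactly that finding.

A log of this kind needs more care when the question is how many slides confirm scabies. Blades sever mites and hatched eggs leave broken shells, so a diagnostic slide may contain no intact form at all. If readers disregard those pieces, a tally of mites, eggs and pellets runs low, and fragments need definitions and columns of their own. Here, a detached leg or an empty shell could never make a slide suitable. Overlooking one removes nothing from the count, and the ordinary proportion is the right measure.

1. Take all slides examined during the period as the denominator, including those on which nothing was found. In this example there are 150.
2. Count the slides with at least one whole, moving mite. Each slide counts once, however many mites it holds, which gives 30.
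3. Divide the second number by the first. The yield is 30/150, or 20%.
4. Attach a binomial confidence interval. If the slides come from different patients, the 95% Wilson interval is about 14% to 27%. Several slides from one patient tend to resemble each other and would make the true uncertainty greater.
5. Convert the yield into a practical expectation. On average, one slide in five will serve. For n independent slides, the chance of at least one suitable specimen is 1 − 0.8ⁿ, so ten slides give a chance of about 89%.
6. Keep the preparation the same on teaching days. Use mineral oil and view the slide promptly, since potassium hydroxide kills mites.

The instructor can report that 20% of scrapings contained a whole, moving mite and plan the sessions accordingly. No additional categories or second reading of the slides are needed for this purpose.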